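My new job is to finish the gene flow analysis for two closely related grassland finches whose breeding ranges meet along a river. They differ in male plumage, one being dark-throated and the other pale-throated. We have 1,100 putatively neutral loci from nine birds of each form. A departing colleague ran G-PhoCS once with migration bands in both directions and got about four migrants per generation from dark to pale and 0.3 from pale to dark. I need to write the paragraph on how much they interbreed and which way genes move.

Four migrants per generation is well past the point, around one, where G-PhoCS estimates can stop being repeatable. Whatever their plumage suggests, these birds may be almost panmictic at neutral loci. That probably leaves several migration histories fitting about equally well, and a chain can mix nicely around just one of them. The next run could favour pale to dark. I can't rescue the 0.3 either, since it was estimated jointly with the four, and no accepted adjustment exists.

First I need a minimum of three independent runs, each with a fresh seed. I'll convert them individually: Nm(dark to pale) = M(dark to pale) × θ(pale) / 4, with M the mutation-scaled rate and θ the mutation-scaled size of the recipient. Swapping the labels gives the other direction. Then I'll lay them side by side to see whether the magnitudes hold and the same form remains the donor. Runs that disagree won't be combined.

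Agreement alone wouldn't earn a directional claim. For that I also need simulated loci with the finches' population sizes, split time and sample numbers. I'll cover each one-way scenario and symmetric exchange at Nm = 0.01, 0.1, 1, 2 and 10, analysing each several times with our real settings. Does the known donor come back? Does equal exchange come out lopsided? Evidence for the threshold is narrow, so our data could behave better or worse.

The supplement will list all runs. Should the main table need a single value, I'll use the largest and call it a maximum, noting its upward lean. I'll also calculate FST and fit a site-frequency-spectrum model for corroboration.

My working paragraph, which changes only if reruns and simulations both warrant it, reads: "Estimated exchange between the forms exceeded one effective migrant per generation, enough to restrict neutral divergence. G-PhoCS can be unstable at this level, so we leave the exact rate and direction unresolved."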